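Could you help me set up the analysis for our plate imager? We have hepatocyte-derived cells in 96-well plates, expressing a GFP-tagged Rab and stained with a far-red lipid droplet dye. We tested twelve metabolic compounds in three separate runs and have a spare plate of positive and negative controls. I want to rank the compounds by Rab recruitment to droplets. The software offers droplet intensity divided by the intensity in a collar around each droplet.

That ranking could put your strongest recruiters last. Rab-bearing vesicles gathering beside droplets would fill the collar and enlarge your denominator. Removing the collar would still leave them uncounted.

1. Inspect profiles through droplets for each compound. If Rab peaks are offset from the dye under any of them, use proximity for all wells.
2. Make a mask of each channel by median filtering, top-hat filtering and thresholding.
3. Move a square window across each field, counting droplet pixels (m), Rab pixels (p) and union pixels (u). Average min(m/p, p/m) × (m + p)/(2u) wherever both are present, and compare run means.
4. Choose the window beforehand on your spare plate, doubling from 4 pixels up to a cell's width and keeping the size that best separates the controls.
5. Vary thresholds and tally excluded windows, especially where compounds change droplet size.

This index is not established for droplets. Confirm hits by testing whether puncta lie closer to droplets than when scattered randomly through the same region, and describe them as accumulation near droplets.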